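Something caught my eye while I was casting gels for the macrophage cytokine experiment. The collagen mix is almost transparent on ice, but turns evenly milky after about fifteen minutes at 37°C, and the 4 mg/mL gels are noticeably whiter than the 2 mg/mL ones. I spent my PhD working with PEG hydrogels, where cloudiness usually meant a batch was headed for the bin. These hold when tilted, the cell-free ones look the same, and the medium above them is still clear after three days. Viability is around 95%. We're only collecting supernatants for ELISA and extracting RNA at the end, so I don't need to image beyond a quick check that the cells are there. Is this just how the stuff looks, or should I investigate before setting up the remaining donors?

That is just how collagen looks, so go ahead with the remaining donors. On warming, the dissolved molecules assemble into fibrils large enough to scatter light, and more collagen gives a whiter gel. Even milkiness is a sign that it has set, and your clear medium and 95% viability are reassuring.

Two things will help with your readouts:

- Keep the collagen lot, setting time and gel and medium volumes consistent across donors, since gels can retain some cytokine.
- For RNA, disrupt the whole gel thoroughly in TRIzol or a similar reagent, using about ten volumes per volume of gel, because its water dilutes the reagent.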